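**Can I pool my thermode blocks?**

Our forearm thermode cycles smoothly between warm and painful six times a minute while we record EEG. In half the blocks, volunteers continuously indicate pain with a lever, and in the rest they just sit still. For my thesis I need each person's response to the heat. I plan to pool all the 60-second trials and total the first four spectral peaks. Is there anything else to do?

**Top answer**

Keep the blocks apart, and default to 0.1 Hz alone. Working the lever can add power at multiples of that frequency while hardly touching the fundamental, so your total would credit the heat with task activity.

Filter out recurring brief evoked responses identically in both block types, because they also create peaks. Then subtract the average log power of the adjacent bins (±1/60 Hz) from that at 0.1 Hz. Admit a harmonic only if the sitting-still blocks show it, and measure it there. This rests on little evidence, so compare the fundamental between block types too.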